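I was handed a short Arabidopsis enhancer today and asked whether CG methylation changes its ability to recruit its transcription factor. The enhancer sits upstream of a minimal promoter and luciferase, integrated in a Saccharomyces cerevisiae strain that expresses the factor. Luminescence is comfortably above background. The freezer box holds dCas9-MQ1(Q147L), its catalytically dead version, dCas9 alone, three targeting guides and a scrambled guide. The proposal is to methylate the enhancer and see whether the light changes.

Is adding methylation enough to answer this? It might not be in an agroinfiltrated Nicotiana benthamiana leaf, where a reporter can behave as though the host has already methylated it. A methyltransferase then has little left to do, and I would need targeted TET1 to expose the dependence.

But this reporter is in budding yeast, which has no DNA methylation of its own. TET1 would have nothing to remove, so I will follow the proposal.

I will try each guide separately, making sure one is central, since editing may be local. Each guide, including the scrambled one, gets active MQ1, dead MQ1 and dCas9 alone, with at least eight colonies per combination. I will divide the targeting/scrambled luminescence ratio for active MQ1 by the same ratio for dead MQ1. A value below one means methylation represses activity, and a value above one means it helps. A similar shift with the inactive proteins would suggest a binding artifact.

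Bisulfite sequencing will tell me whether methylation was added. Any negative result will apply only to this factor in yeast, since other plant regulators are missing.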